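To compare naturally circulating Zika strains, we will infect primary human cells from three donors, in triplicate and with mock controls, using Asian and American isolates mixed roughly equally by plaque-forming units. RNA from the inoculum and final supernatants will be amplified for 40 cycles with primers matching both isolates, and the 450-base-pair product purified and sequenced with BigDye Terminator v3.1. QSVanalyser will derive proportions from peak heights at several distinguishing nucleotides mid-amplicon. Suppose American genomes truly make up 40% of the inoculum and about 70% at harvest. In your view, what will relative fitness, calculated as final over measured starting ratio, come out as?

I'll start with the true ratios. American to Asian is 40:60, or 0.67, in the inoculum and 70:30, or 2.33, at harvest. Mixing by plaque-forming units needn't give equal genome numbers, but measuring the starting ratio accounts for that.

Could peak heights distort this? Dye-terminator incorporation depends on the base and its context, so one allele can read too high. But the same sites are read in both samples, and a constant multiplicative bias cancels when I divide one ratio by the other. To erase the difference, the bias would have to change 3.5-fold between samples. That is implausible with several mid-amplicon sites and minor peaks of 30 to 40%, well above background.

I also wonder about 40 cycles, which will probably reach plateau. With matching primers and nearly identical products of equal length, the two templates should amplify and stall together. Any heteroduplexes are denatured during cycle sequencing, so their strands still count.

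I therefore expect a relative fitness of about 3.5 in favour of the American isolate, perhaps roughly 3 to 4 with measurement scatter. Dividing the American proportions instead, 70% by 40%, would give 1.75, so I'd state that the ratio is American to Asian.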